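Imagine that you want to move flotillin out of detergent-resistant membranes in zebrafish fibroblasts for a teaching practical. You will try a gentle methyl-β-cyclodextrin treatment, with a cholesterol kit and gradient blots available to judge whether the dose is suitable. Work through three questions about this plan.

**Would unchanged cholesterol mean failure?** No. In mouse N2a cells, flotillin can partly shift with bulk cholesterol steady and phosphatidylcholine and sphingolipid shares reduced. Labs' results differ, so check your fibroblasts.

**Would reversal by added cholesterol identify the cause?** No. Reversal occurs in that N2a pattern too, where other lipid losses and undetected cholesterol loss both remain possible causes.

**What should you do?** Measure all three lipids per milligram of protein, and run gradients on vehicle, treated, add-back and recovery-only dishes. If flotillin redistributes, keep the dose.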